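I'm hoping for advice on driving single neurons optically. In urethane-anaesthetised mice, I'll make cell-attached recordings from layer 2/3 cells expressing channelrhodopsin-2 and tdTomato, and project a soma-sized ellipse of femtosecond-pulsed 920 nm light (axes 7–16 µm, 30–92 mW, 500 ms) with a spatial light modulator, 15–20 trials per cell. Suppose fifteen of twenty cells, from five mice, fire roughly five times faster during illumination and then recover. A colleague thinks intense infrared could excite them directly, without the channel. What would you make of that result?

If this result were misleading, the hidden step would be light exciting the cell by another route, since comparing illumination with darkness in expressing cells cannot distinguish the two. Heating is the most plausible candidate. Water absorbs weakly at 920 nm, though, and heat leaves a soma-sized region within milliseconds, so I would roughly estimate a rise of a few tenths of a degree to a degree or two at your highest power. That could nudge spontaneous firing in either direction, but is very unlikely to raise it fivefold in three quarters of cells. Direct infrared stimulation normally relies on much larger, faster temperature jumps at wavelengths that water absorbs far more strongly.

Femtosecond pulses can also depolarise cells through membrane damage or reactive photochemistry, but that generally needs a tight focus. Your ellipse spreads the power over roughly 40–200 square micrometres, giving an intensity around a hundredfold or more below that of the same beam focused to a point. Injury would also tend to produce lingering firing, a drifting baseline or loss of the recording, rather than recovery over 15–20 trials. Meanwhile, 920 nm is close to the two-photon optimum of channelrhodopsin-2, and illuminating the whole soma recruits many channels together. Five nonresponders are unsurprising given its small conductance and variation in expression and distance from threshold.

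I would read the result as channelrhodopsin-mediated excitation of most targeted cells, with direct infrared effects making at most a small contribution. To answer your colleague, apply the same protocol at the highest power to a few cells in mice expressing tdTomato alone, which also covers absorption by the label and effects on the pipette seal. I expect their firing to remain essentially unchanged.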